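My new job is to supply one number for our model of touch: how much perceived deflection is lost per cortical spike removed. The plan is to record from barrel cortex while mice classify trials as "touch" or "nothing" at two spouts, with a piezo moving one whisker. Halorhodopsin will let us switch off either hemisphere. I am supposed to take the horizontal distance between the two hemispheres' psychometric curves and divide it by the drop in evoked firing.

Everything depends on whether that distance measures sensation. Switching off the contralateral cortex pushes answers toward "nothing", and switching off the ipsilateral cortex pushes them toward "touch", even with the piezo still. The curves move apart mainly because the decision shifts. I would be crediting each spike with too much perception. Other groups' findings are mixed, so I have to see what happens on our rig.

Above all, I need a true baseline. I will compare each hemisphere with its own interleaved dark trials, taking one target per session and lighting 50% of trials. Blanks and barely detectable deflections must be included.

Could the mice simply be reacting to the glow? Sessions with the light visible but kept out of the brain will tell me. Our electrodes can confirm suppression at every amplitude. Big deflections may still drive spikes, so I cannot treat intact performance as detection without cortex.

If the ipsilateral curve moves, I will add silencing of both sides, which largely cancels the bias, and check that ours cancels. I will map both sites and give each its own 30 mW fibre over thinned skull for the whole trial.

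What should the modellers receive? They need the raw curves, the false alarms and d′, calculated as z(hit rate) − z(false-alarm rate), with z the probit transform. Threshold mixes two effects, and fitted slope is not dependable for sensitivity here. Contralateral silencing does reduce d′ near threshold, so there is a sensory effect to model. I am tempted to use the bilateral loss as my numerator, but the evidence for it is thin and it has not been validated for that purpose.

I also need another group trained with the spout meanings exchanged, to tell decision bias from a lick preference.

Only unchanged "touch" reports and false alarms, tightly estimated under confirmed suppression, would justify an ipsilateral baseline. I will hold back the single number and supply bias and sensitivity separately.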